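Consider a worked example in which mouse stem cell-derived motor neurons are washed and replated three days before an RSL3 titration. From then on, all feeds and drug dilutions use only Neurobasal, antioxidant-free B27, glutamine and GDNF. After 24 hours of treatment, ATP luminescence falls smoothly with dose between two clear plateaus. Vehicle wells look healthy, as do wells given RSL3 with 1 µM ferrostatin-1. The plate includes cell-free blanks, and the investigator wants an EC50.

The ingredient list contains no β-mercaptoethanol or similar thiol supplement. Such additives matter when they remain in the wells or arrive with the drug, because they can mask RSL3-induced ferroptosis even with antioxidant-free B27. That effect varies between laboratories, so anyone using them should check by treating with and without the additive. Here, the wash and subsequent feeds make carryover negligible, and the drug dilutions introduce none. The ordinary analysis is appropriate, and no extra medium arm is needed.

First, average the blanks and the vehicle wells separately. Convert each reading to percent viability with 100 × (treated − blank) / (vehicle − blank). Next, plot viability against the logarithm of RSL3 concentration and fit a four-parameter logistic curve. Inspect the residuals, and take the EC50 as the concentration giving a response halfway between the plateaus.

Report this value as the culture's RSL3 sensitivity, stating the medium and exposure time. Rescue by ferrostatin-1 supports ferroptosis as the cause of death. Wells on one plate are technical replicates, so estimate biological variation from independent differentiations.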